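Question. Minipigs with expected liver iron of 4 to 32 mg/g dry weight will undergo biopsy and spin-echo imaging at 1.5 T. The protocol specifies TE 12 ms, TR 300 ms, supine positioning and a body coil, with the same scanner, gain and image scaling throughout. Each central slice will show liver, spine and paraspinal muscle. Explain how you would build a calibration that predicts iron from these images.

Model answer. Loss of liver signal into background is no concern, since this echo time accommodates far higher iron.

The real decision is whether to correct against an internal reference when the instrument is already steady. Such corrections assume that both readings move together, and any mismatch becomes part of the result. On exon arrays, for example, each gene's change is subtracted from that of its segments to detect splicing. If the algorithm exaggerates the gene's change, the correction itself creates apparent splicing.

Muscle is the tempting reference here. There is little scanner variation to remove, so its own fluctuations would appear as differences in iron, in either direction. They may be worse at short TR because muscle has a long T1, although that explanation is untested.

At TR 300 ms and in this iron range, liver signal alone is the more precise measure, on limited evidence. I would record the mean intensity, S, of a 10 × 10 mm liver region free of vessels and artifacts, and fit ln(iron) = a + b × S by Passing–Bablok regression, expecting a negative slope. I would confirm stability with a phantom, and record muscle only to check that the ratio gives no smaller errors in animals left out of the fit.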